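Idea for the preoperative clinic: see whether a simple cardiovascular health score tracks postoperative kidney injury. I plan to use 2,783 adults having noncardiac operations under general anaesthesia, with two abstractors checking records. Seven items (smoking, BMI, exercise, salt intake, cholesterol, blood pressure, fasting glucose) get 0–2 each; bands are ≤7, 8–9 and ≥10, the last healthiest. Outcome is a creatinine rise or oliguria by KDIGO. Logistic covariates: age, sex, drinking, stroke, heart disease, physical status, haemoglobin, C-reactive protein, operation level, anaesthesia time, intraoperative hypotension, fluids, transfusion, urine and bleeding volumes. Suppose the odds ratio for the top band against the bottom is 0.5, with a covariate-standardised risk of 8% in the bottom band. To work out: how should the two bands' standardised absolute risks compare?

An 8% risk corresponds to odds of 0.087. Halving these gives 0.0435, or a risk of about 4.2%. Strictly, this conversion applies to patients sharing one baseline risk, whereas standardisation averages over patients with different risks. That averaging pulls the marginal odds ratio towards one. A large departure would require many injuries to arise in patients at very high predicted risk. With an average of 8% in a mixed surgical population, the likely shift is only a few tenths of a percentage point.

The score also carries assumptions. Seven-item cardiovascular scores were developed for community populations, where lower weight, cholesterol and blood pressure generally reflect long-term health. Before surgery, they can instead reflect cancer or frailty, and glucose can rise with acute illness. Most patients attending a preoperative clinic are stable enough for the items to keep their usual meaning, however, and physical status, haemoglobin and C-reactive protein partly capture the exceptions. Any resulting dilution is already contained in the supposed odds ratio.

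Background differences could also survive adjustment, particularly baseline kidney function, which is absent from the covariates and worth adding. To explain the whole association, an omitted factor would need roughly threefold or stronger links with both score band and injury, beyond the existing adjustment. Partial explanation is plausible, but complete explanation is less so. Either would affect the causal interpretation without altering the risks implied by this model.

The healthiest band should therefore have a standardised risk of roughly 4.2–4.5%, against 8% in the bottom band. That is a little over half the risk, or about 3.5–3.8 fewer injuries per 100 patients. The exact figure comes from averaging predictions with all 2,783 patients assigned to each band in turn. It describes an adjusted association and does not establish the benefit of improving a score before surgery.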